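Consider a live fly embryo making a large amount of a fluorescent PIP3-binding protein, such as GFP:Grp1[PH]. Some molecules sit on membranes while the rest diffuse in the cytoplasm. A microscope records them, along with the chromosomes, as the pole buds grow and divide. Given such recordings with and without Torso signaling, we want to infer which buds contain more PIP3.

Most people would first compare polar brightness. But brightness sums free probe, PIP3-bound probe and probe bound elsewhere. Losing PIP3 may merely redistribute these, which could explain why mutant poles stay bright and their signal spreads.

Bound probe scales roughly with free probe times available sites. Dividing each bud's mean membrane intensity by its mean cytoplasmic intensity therefore estimates relative binding. Binding changes over time, so align movies on cycle 10 metaphase, plot embryo averages over the preceding 300 seconds, and test at metaphase, since earlier frames can hide the decrease. Evidence is sparse, so recheck with weaker expression.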